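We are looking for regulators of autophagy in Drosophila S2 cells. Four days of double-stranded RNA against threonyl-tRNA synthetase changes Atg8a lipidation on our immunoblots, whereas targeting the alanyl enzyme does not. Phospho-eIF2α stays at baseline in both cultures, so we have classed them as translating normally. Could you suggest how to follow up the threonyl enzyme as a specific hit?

Recheck that classification first. Phospho-eIF2α reports only one route to inhibition and can stay flat while prolonged synthetase depletion removes most protein synthesis. The evidence comes from human cells, so test yours directly.

On day four, measure acid-precipitable [³⁵S]methionine/cysteine incorporation per cell for both knockdowns and a control RNA. Subtract a cycloheximide-blocked background from each, then divide by the corrected control. If synthesis falls, bracket that deficit with cycloheximide for four days, refreshing drug and medium daily, and confirm with lactimidomycin. If Atg8a responds similarly, reduced translation could explain your hit.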